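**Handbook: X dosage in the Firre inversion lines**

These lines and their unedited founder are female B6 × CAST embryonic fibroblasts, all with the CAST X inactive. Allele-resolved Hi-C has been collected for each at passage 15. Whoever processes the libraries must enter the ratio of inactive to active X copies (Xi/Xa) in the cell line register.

Calculate the ratio from interchromosomal pairs alone.

1. Discard same-chromosome pairs, including those linking the two X homologs. Contacts within a chromosome can exaggerate Xi abundance enough to mimic a gain in some cells.
2. Count the remaining ends by their own SNPs. Divide CAST/B6 on X by pooled CAST/B6 on balanced autosomes to correct mapping bias.
3. Do not substitute normalization to the founder, because edited lines can have greater inflation.
4. Check against genomic DNA when available, since this approach has had little validation across protocols.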